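When does a laboratory result exaggerate vulnerability? Consider wheat exposed to bunt, a fungal disease of the grain. Some lines hold it off outdoors but succumb after lengthy artificial chilling and greenhouse growth. The cold probably undermines their resistance while helping the fungus.

Consider also duodenal cells cultured beneath oxygen-poor fluid. Fasting levels of bile can wreck the cell layer when supplied alone, but spare it when resident gut bacteria are there too. The reason is unknown. What links these cases is a pattern: hardiness disappears when the natural context is replaced.

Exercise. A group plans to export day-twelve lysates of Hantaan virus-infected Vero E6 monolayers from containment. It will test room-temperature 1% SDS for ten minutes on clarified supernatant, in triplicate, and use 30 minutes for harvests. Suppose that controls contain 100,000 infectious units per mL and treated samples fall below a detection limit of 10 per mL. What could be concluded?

Solution. The material tested differs from the material to be exported, and lacks surroundings that might protect the organism. Supernatant stands where the greenhouse wheat and bacteria-free cells stood. The result would demonstrate at least log10(100,000/10), or four logs, of reduction for free virus only. Extending it to lysates would overstate their safety, even with the longer exposure.

In fact, infected monolayers remain infectious after 30 minutes in unheated 1% SDS, whereas the less denaturing 0.5% NP-40 leaves no detectable virus. Neither chemical strength nor a supernatant test can select the reagent. The group should try NP-40 for 30 minutes on its greatest cell load in its smallest volume, remove detergent, and culture for at least 7–9 days, with saline-treated and spiked controls. It should score the subsequent immunostained plaque assay as pass or fail, because survivors multiply, and reject the treatment for any positive replicate.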